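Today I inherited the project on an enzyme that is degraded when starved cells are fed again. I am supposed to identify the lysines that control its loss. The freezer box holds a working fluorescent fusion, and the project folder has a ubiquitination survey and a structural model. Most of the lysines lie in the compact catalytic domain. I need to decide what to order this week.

Ordinarily I would swap each domain's lysines for arginines and pursue only blocks that persist, but that could discard the right domain. A heavily substituted enzyme may vanish on time even when one of those changes alone would preserve it. I don't know how common that is, so I'll check directly. I'll order the survey's strongest sites as single mutants and one small set, changing the catalytic domain as little as possible. Before refeeding, I'll measure each against wild type. Low starting abundance would weaken any negative result, while normal abundance wouldn't guarantee it.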